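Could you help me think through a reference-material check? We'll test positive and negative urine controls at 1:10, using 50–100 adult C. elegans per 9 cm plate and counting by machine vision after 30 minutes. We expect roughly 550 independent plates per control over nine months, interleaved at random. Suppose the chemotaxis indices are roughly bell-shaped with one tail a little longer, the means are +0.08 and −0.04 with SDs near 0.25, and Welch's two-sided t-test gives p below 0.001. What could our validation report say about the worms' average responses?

The comparison rests on about 550 independent plates per control, with random interleaving protecting against drift over the nine months. The standard error of the difference is 0.25 × √(2/550), or about 0.015, so the observed gap of 0.12 is roughly eight standard errors.

The longer tail raises the question of whether Welch's test misjudges significance. However, the test needs approximately normal sample means, and averaging 550 values of a bounded, mildly skewed index provides these. Overturning the result would require the uncertainty to be understated more than twofold even at the 0.001 threshold, far beyond anything mild skew could cause.

The report could therefore state: "At 1:10 dilution and 30 minutes, the mean chemotaxis index was higher for the positive control (+0.08) than for the negative control (−0.04), a difference of 0.12 (approximate 95% confidence interval 0.09 to 0.15; Welch's two-sided test, p < 0.001)." Each mean has a 95% margin of about ±0.02, consistent with weak average attraction to the positive material and slight avoidance of the negative. The difference is about half a standard deviation, so individual plates overlap substantially, and the claim applies to average responses to these two materials.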